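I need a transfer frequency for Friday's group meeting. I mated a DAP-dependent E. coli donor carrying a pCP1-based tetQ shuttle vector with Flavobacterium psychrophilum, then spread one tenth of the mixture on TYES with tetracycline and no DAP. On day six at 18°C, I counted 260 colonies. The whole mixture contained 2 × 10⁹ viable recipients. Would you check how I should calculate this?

A quick answer of 1.3 × 10⁻⁶ would credit every colony with a plasmid, when possibly none has one. By days 6–7, this species can produce hundreds of colonies on tetracycline-TYES even when the donor has no vector to give. Omitting DAP removes donors, but these false positives are recipients.

On Friday, describe transfer as unverified, and propose this plan:

1. Exchange the tetQ coding region for aac(6′)-aph(2″), leaving the expression signals intact.
2. Mate with the donor both with and without the new vector, matching cell numbers, plate batch and incubation.
3. Select on TYES with 10 µg/mL gentamicin and inspect daily. Real colonies should appear within 3–5 days while the vector-free control stays empty. Similar counts on both would make the selection uninformative.
4. Restreak candidates beside the parent and extract the plasmid. PCR from the original plate can detect leftover donor DNA.
5. Calculate (colonies × fraction confirmed) / (fraction plated × total viable recipients).

You can screen your existing colonies meanwhile, but be ready to find no positives.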